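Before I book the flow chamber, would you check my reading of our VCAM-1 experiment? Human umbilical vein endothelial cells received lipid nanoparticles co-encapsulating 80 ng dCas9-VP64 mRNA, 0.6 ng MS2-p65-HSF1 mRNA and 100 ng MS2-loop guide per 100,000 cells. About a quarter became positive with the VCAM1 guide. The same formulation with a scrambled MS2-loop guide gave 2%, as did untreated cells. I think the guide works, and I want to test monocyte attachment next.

Your reading is sound. This system can mislead when MS2-p65-HSF1 mRNA is in large excess, as in an equal-mass mixture, because the activator can then switch on a promoter without a targeting guide. You used only 0.6 ng, and the matched scrambled particles left VCAM-1 at the untreated level. That background is absent under your conditions. The difference of roughly 23 percentage points counts as specific activation, so keep the formulation and move on to attachment.

1. Seed the chambers with endothelial cells at the same passage and grow them to comparable confluence. Gaps in a monolayer can trap monocytes and distort the counts.
2. Treat them with targeting or scrambled particles, keeping the dose per cell and the timing you have already used. Leave another set untreated.
3. Stimulate an additional monolayer with TNF as a positive control, to show that the assay can detect adhesion.
4. Stain parallel cultures for VCAM-1 and viability on the assay day. This confirms that the cells responded in that run and that the scrambled control stayed low.
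5. Label one batch of monocytes and perfuse it over all groups at the same concentration, shear stress and duration. Wash each chamber identically.
6. Count firmly attached cells in preselected fields, with the treatment labels hidden. Make targeting versus scrambled your main comparison.
7. Include targeting-guide chambers treated with a VCAM-1-blocking antibody or its isotype control. Loss of the extra attachment with blockade would tie the effect to VCAM-1.
8. Repeat with independent cultures, and treat each culture as one replicate when you analyse the counts.

With only a quarter of the cells positive, attachment may be patchy, so image enough fields to represent the whole channel. Go ahead and book the chamber.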